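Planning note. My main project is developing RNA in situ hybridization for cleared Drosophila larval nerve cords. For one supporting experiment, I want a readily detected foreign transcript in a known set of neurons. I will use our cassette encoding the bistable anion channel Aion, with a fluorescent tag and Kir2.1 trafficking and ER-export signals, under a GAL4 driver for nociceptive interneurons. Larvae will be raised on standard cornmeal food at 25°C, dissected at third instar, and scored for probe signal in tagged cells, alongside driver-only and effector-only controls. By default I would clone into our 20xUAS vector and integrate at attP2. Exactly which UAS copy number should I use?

We need abundant transcript in identifiable, intact neurons, so we begin with what more UAS sites buy us. They generally increase GAL4-driven expression, which helps when imaging through a cleared nerve cord, and 20xUAS at attP2 is a routine configuration for tagged opsins. We would step down only for a cost that affects this readout.

Could the channel silence the neurons? Aion stays open for a long time after illumination, so room light might matter in a behavioural experiment. However, channelrhodopsins generally need supplemental all-trans-retinal to work effectively in larvae, and ours get standard cornmeal food. Even some residual silencing of nociceptive interneurons would be unlikely to stop larvae reaching third instar or to remove the RNA we are scoring.

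Could the protein burden damage the cells? Strongly expressed membrane proteins can accumulate in the ER, but the trafficking and export signals are there to reduce that, and nothing stated suggests this cassette is toxic. Those signals are short Kir2.1 targeting motifs with no pore, so they add no potassium conductance. A few fluorescent aggregates would still let us identify the cell bodies.

Could leak confuse the scoring? A sensitive probe may detect a little GAL4-independent transcription, but attP2 has low basal expression and our effector-only larvae measure it directly. The driver-only larvae cover nonspecific probe binding. High expression could also merge individual RNA spots, which would matter for counting molecules, but we are only scoring signal in tagged cells.

None of these poses an appreciable risk to the experiment, while fewer sites would probably give up some of the signal we want. We should use 20xUAS at attP2, as planned.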